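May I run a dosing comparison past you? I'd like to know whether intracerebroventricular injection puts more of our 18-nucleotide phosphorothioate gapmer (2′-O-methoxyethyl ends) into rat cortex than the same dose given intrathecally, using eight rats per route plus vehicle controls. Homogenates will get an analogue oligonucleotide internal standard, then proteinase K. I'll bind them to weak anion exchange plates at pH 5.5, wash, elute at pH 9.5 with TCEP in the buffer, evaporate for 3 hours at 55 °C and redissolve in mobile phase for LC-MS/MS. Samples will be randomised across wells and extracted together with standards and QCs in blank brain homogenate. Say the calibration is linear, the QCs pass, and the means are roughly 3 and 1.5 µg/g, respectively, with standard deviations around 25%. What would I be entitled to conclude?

The step I pause over is three hours at 55 °C from an alkaline eluate, since phosphorothioates can exchange sulfur for oxygen, and the product would fall outside your parent mass transition. To create a twofold difference, though, that loss would have to hit one route much harder than the other. Both are the same molecule in the same tissue, randomised across wells and dried together. TCEP helps limit oxidation, the analogue standard goes through the same treatment, and so do your matrix calibrators. A common loss would cost sensitivity while cancelling from the concentrations, and erratic loss would show in the QCs, which pass. So I wouldn't change the drying step.

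That leaves the statistics. Standard deviations of about 0.75 and 0.38 µg/g with eight rats each give a standard error near 0.3 on a difference of 1.5 µg/g, which is convincing. You can conclude that, at this dose and sampling time, intracerebroventricular injection gives about twice the cortical gapmer concentration of intrathecal dosing, with a rough 95% interval of 1.5- to 2.6-fold.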